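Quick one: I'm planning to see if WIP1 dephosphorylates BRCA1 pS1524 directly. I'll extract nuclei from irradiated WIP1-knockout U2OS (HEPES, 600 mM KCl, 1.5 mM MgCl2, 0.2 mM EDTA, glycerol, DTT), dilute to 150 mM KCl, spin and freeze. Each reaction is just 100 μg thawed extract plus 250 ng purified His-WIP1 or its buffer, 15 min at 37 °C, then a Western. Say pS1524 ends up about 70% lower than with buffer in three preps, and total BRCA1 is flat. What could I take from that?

Let's compare this with the classic phosphatase assay, which uses a purified substrate. It shows directness because nothing else in the tube can add or remove phosphate. Our extract contains kinases and other phosphatases, so we need to ask whether they can act.

WIP1 can switch off ATM, so could we be seeing less phosphorylation instead of more removal? For that to give a 70% gap, ATM would have to keep rephosphorylating BRCA1 substantially in the buffer tube. But most ATP is lost when we isolate nuclei, the remainder is open to hydrolysis, and we add neither ATP nor a regenerating system. That route is unlikely to matter.

Could WIP1 activate another phosphatase? That remains possible, but the buffer tube already accounts for basal activity. We would need a WIP1-dependent relay that clears most of the site in 15 minutes. Direct action is simpler, since we add plenty of enzyme and Ser1524 lies in the SQ motif that WIP1 prefers.

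The standard assay also supplies generous magnesium, whereas we have roughly 0.4 to 1.5 mM, depending on the diluent. That could slow WIP1 and weaken a negative result, but it would not create this positive one.

We could conclude that added WIP1 drives dephosphorylation of BRCA1 Ser1524 in nuclear extract, most likely directly, with flat total BRCA1 arguing against degradation. To state directness without qualification, we would repeat it on washed, immunopurified BRCA1, comparing active and catalytically dead WIP1.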